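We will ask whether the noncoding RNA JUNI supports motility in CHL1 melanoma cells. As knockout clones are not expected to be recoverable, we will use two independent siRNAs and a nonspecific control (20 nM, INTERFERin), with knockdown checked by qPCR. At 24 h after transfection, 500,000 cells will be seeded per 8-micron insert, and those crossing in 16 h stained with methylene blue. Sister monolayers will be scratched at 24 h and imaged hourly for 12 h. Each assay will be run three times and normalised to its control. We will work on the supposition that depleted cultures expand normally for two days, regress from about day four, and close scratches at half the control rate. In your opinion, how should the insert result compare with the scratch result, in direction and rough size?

Both assays reflect cell number as well as movement, so loss of depleted cells could masquerade as poor migration. Here, however, the scratch runs from 24 to 36 h after transfection and the insert from 24 to 40 h. Both finish while cultures are still expanding normally, and more than two days before regression. Mimicking a twofold defect would require losing about half the cells, which is incompatible with that growth. Counting cells at seeding also removes any earlier difference.

Crowding is a second consideration. In a 24-well insert, 500,000 cells would form several layers and could compress the difference by limiting access to pores, whereas in a six-well insert they would form roughly a monolayer. Even with crowding, passage still depends on the movement of cells touching the membrane, so the difference should persist unless the control underside fills up.

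The insert result should therefore agree with the scratch result, with both siRNAs giving fewer crossing cells, at roughly half the control value. An exact match is not expected, because squeezing through pores differs from advancing as a sheet, but the shared reduction can reasonably be read as impaired motility.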